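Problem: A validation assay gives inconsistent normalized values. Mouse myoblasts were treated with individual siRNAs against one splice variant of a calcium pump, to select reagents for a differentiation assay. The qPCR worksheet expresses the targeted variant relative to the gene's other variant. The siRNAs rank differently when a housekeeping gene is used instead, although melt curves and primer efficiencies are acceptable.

Likely cause: The other variant is moving. Even without a sequence match, an siRNA often reproducibly raises or lowers sibling variants, usually by less than its target. The direction varies by siRNA, which can reorder your ranking.

Remedy: For every siRNA, normalize each variant separately to validated reference genes and a non-targeting control, using 2^(−ΔΔCt). Record the target level, the sibling level and their ratio across three independent transfections. Trust recurring shifts that exceed control noise. Choose reagents that reduce the target both absolutely and relative to its sibling.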